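A quick look at unstained nuclear bodies suggests that a protein is excluded from them. That can be wrong even when the antibody works elsewhere in the cell, since bodies glowing with a tagged version of the protein may still go unstained. Masked sites and poor penetration are both possible reasons.

Users of binding sensors face a similar trap. A genuine partner, fished from lysate, can seem inert once purified as a dimer, probably because the contact surface is sandwiched between its subunits. In each case, a reagent proven on one population of molecules overlooks another population of the same protein.

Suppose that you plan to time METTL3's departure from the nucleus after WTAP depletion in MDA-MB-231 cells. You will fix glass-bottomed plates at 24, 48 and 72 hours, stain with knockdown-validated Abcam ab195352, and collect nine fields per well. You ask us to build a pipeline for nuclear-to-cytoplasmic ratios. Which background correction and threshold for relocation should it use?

Any such pipeline presumes that two populations are equally visible. Your nuclear METTL3 is the one on which the reagent is proven, while the cytoplasmic pool is comparable to the protein inside the bodies or the dimer. If it goes unseen, ratios will be too high, and relocation will register as nuclear loss or as nothing.

This does happen with ab195352, possibly through epitope masking. It detects both pools on western blots and passes knockdown tests, but gives little cytoplasmic immunofluorescence, and no processing can recover that signal. Stain with Proteintech 15073-1-AP. Before the time course, confirm that it detects a cytoplasmic gain seen by both fractionation and tagged METTL3, trying 5 mM aspirin plus 3 mM nicotinamide for 24 hours. We will then calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background), report each compartment separately, and set the threshold from your untreated and positive controls.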